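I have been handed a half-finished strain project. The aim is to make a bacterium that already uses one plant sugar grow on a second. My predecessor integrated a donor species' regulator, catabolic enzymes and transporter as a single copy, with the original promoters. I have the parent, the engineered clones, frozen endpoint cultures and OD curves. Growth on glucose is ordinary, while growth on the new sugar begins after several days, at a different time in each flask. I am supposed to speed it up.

My first impulse is to raise expression. But a simple shortage of capacity should make all the flasks similarly slow. Scattered starts suggest that each was waiting for a mutant, so I need to ask whether something in the cassette is harmful.

Single copy and native control do not rule that out. In P. taiwanensis with a XylE-containing xylose isomerase module, E. coli araE impairs arabinose growth under exactly those conditions, while araCBAD alone works well. Normal glucose growth is little comfort either, because the cassette should be mostly uninduced there.

I will work in this order.

1. I will confirm the host genotype, including existing transporters that might already admit the sugar.
2. I will build a cassette with only the regulator and enzymes under their native control, omitting the transporter and its promoter. This is my most informative construct.
3. I will follow independent clones of both designs on the new sugar and glucose for up to a week. Lag gets one column, and the slope of ln(OD) against time gets another.
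4. I will streak the endpoint cultures and retest single colonies. A prompt start would suggest an inherited change, which one batch can select.
5. I will sequence fast isolates from separate flasks, reading the cassette first. If stops or frameshifts keep hitting one gene, I will remove it. Missense changes call for a deletion test, because the cell may still need that protein at a different activity.
6. I will put the change into the unevolved parent. The module goes into production strains only when both lag and rate match the evolved isolates.

Findings vary among labs, so I must check that omitting the transporter helps this host. It may really need added uptake, especially at low sugar concentrations. If the minimal cassette fails, I will bring the transporter back under a series of weak promoters.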